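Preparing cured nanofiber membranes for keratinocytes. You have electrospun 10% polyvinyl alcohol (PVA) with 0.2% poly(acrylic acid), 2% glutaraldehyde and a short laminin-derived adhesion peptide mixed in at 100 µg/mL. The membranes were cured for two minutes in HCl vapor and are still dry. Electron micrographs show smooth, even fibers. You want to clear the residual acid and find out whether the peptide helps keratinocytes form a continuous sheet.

Make the first soak 1 M NaOH for 12 hours, before the membranes touch any water, buffer or medium. Curing stabilizes the fibers but leaves the peptide free to escape. If you wash first, it leaches out over about a day, and the intact-looking membrane holds cells no better than plain PVA. Extra peptide or a 1 M HCl soak will not fix this.

1. Cure each batch promptly after spinning and store it dry under vacuum.
2. Put the dry membranes directly into the NaOH at room temperature for the full 12 hours. It is corrosive, so wear gloves and goggles. Fiber diameter and pore size are preserved.
3. Wash with culture medium until the pH stays at that of fresh medium.
4. Mount in an eight-well plate and expose to ultraviolet light for 12 hours.
5. Soak in medium for 6 hours at 37 °C.
6. Seed 30,000 to 100,000 cells in 500 µL per well.

To confirm retention, spin a fluorescent-peptide batch and compare 24-hour water and NaOH soaks, reading both liquid and membrane. Use pH-matched standards and a dye-only alkali control. Treated pieces should release little during another day in water.

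To confirm function, compare with peptide-free membranes also given NaOH, since alkali itself can alter adhesion. A few hours after seeding, shake at 50 rpm for 10 minutes and count attached and floating cells. Unshaken counts mislead because most cells stick weakly even to plain PVA. Look for layers instead of clumps within two days.

Test membrane extracts for toxicity, and put any aldehyde quench after the NaOH. The evidence is limited to one formulation and one base concentration, and neither covalent attachment nor retention for weeks is established. For whole proteins, alkali-sensitive peptides or polyester fibers, consider coating or coupling after washing.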